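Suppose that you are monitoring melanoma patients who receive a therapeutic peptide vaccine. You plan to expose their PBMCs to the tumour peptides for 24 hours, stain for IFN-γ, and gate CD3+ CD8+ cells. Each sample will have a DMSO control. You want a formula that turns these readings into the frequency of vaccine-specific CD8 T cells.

Analyse a few known responders with and without γδ T cells (TCRγδ+) and MAIT cells (Vα7.2+ CD161-high). Long peptide cultures can activate these bystanders, though this is unconfirmed for tumour peptides.

Let S be the specific signal, B the background and N any peptide-induced bystander signal. Then:

Peptide well = S + B + N

DMSO well = B

Difference = S + N

Subtraction therefore cannot remove N, while excluding those lineages tests whether they shift your answer. If both analyses agree, use plain subtraction. If they diverge materially, exclude these cells before gating CD8.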